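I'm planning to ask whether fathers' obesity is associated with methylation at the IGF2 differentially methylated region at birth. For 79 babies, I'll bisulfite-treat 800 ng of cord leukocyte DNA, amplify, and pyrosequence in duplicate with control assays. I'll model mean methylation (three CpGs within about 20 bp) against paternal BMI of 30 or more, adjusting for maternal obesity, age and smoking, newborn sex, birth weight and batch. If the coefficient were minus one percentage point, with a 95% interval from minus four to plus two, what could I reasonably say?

Let's first see whether that interval makes sense. If roughly 20 of our 79 fathers are obese and methylation has a standard deviation of five or six points, we expect a standard error near 1.5. That gives about three points either way, as supposed. Three CpGs so close together tend to move together, so averaging them is sensible, though they describe just one small region.

Could the assay hide a difference? Incomplete conversion of a percent or so would shrink a group contrast only by about that proportion, and the controls should reveal larger failures.

Could leukocyte composition mislead us? Imprinted methylation is fairly similar across blood lineages. Even a ten-point change in the share of a cell type that differs by five methylation points moves our mean only half a point, which is small beside our uncertainty.

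So we can say that we found no clear evidence of an association: adjusted methylation at these three CpGs was one percentage point lower with paternal obesity, with the data compatible with four points lower to two higher. That argues against large differences in cord leukocytes, while leaving room for no difference or a modest one, particularly a decrease of a few points.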